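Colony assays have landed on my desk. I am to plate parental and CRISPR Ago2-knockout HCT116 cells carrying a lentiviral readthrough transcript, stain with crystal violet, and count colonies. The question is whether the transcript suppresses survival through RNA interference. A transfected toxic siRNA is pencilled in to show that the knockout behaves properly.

That siRNA cannot speak for my transcript. In these cells, Ago2 loss blocks transfected siRNA toxicity while expressed shRNAs still kill, and counting colonies does nothing to close that gap. Since labs disagree on the result, I will check our clones with lentiviral shL3, a seed-acting hairpin, normalized to a scrambled hairpin in each genotype.

Persistent suppression by my transcript counts against RNAi only if the knockout restores shL3 colonies. I expect those plates to stay sparse, in which case I will log a failed transcript rescue as inconclusive.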